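Calling a marker specific means only that it distinguished the things someone examined. Take it somewhere new, and it may flag things that were never on the list.

Bacteriologists meet this when they identify Staphylococcus aureus by reading seven conserved genes. Laboratory mice sometimes arrive carrying their own strain, identical at all seven to the one being studied. Those residents get recorded as the newcomer, even when it never took hold.

Embryologists meet it with cxcr4b, a gene used to reveal the forerunners of the habenulae, a pair of brain structures. In zebrafish 28 hours after fertilisation, its two stained patches are mainly pineal neurons. Each field thus risks crediting one population with another's presence.

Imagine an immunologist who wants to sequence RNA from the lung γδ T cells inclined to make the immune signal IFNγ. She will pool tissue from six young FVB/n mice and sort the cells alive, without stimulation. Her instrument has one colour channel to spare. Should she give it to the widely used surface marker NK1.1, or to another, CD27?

She, too, will let a label decide what her sample is called. NK1.1 is her seven-gene signature or stained patch, and the potential impostors are γδ T cells inclined to make a different signal, IL-17. If they carry it, their RNA will be published under the wrong name.

Analogy cannot say whether they do, but the answer is known, even though the reason is not. NK1.1 favours CD27-positive, IFNγ-biased cells in C57BL/6J mice. In FVB/n it favours CD27-negative, IL-17-biased cells, especially a plentiful lung group called Vγ6⁺, which would probably dominate her tube.

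She should choose CD27 and collect positive cells regardless of NK1.1, drawing the boundary from a sample stained with everything except CD27. Because this enriches without purifying, she should also stimulate spare cells for three hours, with secretion blocked, and stain them for both signals.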